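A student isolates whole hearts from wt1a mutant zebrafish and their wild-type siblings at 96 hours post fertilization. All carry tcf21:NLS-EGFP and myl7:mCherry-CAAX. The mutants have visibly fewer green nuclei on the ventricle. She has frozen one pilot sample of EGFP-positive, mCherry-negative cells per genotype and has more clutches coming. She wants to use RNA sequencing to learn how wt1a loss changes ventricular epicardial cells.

**1. Why does the mCherry-negative requirement matter here?**

At this age, some ventricular epicardial cells show weak mCherry. Her gate discards them and probably concentrates outflow tract epicardium, which wt1a loss appears to spare. Her genotypes may therefore contribute different regional mixtures, which can masquerade as altered gene expression. Shared epicardial markers will give no warning.

**2. How should she collect the next clutches?**

She should set gates with nonfluorescent, EGFP-only and mCherry-only hearts, then inspect red intensity across all live EGFP-positive singlets. The decisive step is confocal imaging of intact 96-hour hearts at settings that detect dim mCherry. Using single optical sections to avoid confusion with adjacent myocardium, she counts single-positive and double-positive cells on the ventricle and outflow tract.

If the double-positive cells are epicardial, she keeps them, either pooled with the other green cells or separately. Cardiomyocytes are mCherry-positive and EGFP-negative. Because her question is ventricular, she should also cut off the outflow tracts before dissociation. Where possible, she matches ventricular coverage between genotypes, confirming that the chosen mutants still show the phenotype, and records every sample's double-positive fraction.

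**3. How should she assess the old and new samples?**

With V ventricular cells, O outflow tract cells and a fraction f of ventricular cells rejected, the outflow tract share moves from O/(O+V) to O/[O+(1−f)V], assuming equal recovery. Hypothetically, V = 80, O = 20 and f = 0.5 would turn 20% into 33%. She should label her pilots as tcf21-positive epicardium that is probably outflow-enriched and only partly represents the ventricle.

For new samples, she compares sorted and imaged double-positive fractions. She also checks for enriched postnb, wt1a and aldh1a2 and depleted sarcomeric transcripts relative to cardiomyocytes, since true doublets can slip through. Her own counts matter because the evidence is narrow, and neither the bias's size nor the signal's cause is established.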